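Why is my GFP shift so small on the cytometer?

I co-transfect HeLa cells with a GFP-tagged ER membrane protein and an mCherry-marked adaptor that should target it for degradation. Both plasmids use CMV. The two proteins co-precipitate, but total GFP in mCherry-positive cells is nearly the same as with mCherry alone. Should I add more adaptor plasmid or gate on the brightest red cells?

Lower the substrate first. CMV expression can leave it stable despite binding, probably by saturating the cell's ER degradation machinery, which extra adaptor cannot replace. The brightest red cells usually carry the most substrate, too.

Reclone the reporter under a weaker promoter, such as SFFV U3, because diluting the plasmid can leave individual cells overloaded. Reduce its dose until the GFP ratio with and without adaptor, divided by that of an unrelated GFP-tagged control, stops falling. Then tune the adaptor. Evidence for this effect is limited, so let that titration decide.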